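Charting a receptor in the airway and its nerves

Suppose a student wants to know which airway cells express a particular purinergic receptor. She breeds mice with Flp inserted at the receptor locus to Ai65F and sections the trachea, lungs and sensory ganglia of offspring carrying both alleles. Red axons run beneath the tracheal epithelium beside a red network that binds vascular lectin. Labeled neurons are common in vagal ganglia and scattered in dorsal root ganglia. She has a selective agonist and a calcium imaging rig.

Most people would first confirm the signal with anti-DsRed, repeat it in more mice, and list every red cell type as expressing the receptor. Neither check tests whether Flp caused the signal. Ai65F has its own promoter and can make authentic tdTomato, mouse after mouse, in vessels of the trachea, bladder and gut without a driver. The student should regard her vascular network as probable background and proceed as follows.

First, and most importantly, she images every organ in her map from reporter-only mice, with the same reporter copy number, staining and exposure. Lung cannot substitute for trachea, because background differs between organs.

Second, she compares genotypes one cell type at a time. Axons may require Flp even when adjacent vessels do not. The vascular pattern rests on limited, qualitative evidence and has no known mechanism, so clean matched controls would justify pursuing her vessels as driver-dependent.

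Third, she excludes labeling common to both genotypes and states that it also occurred without Flp. Those cells might still express the receptor, but only an independent assay, such as in situ hybridization, could show it.

Fourth, she considers embryonic expression only for labeling that requires Flp. Label without adult transcript is equally compatible with leak.

Fifth, she applies the agonist to labeled and unlabeled neurons from each type of ganglion, using transcripts for other tissues, and calculates two ratios:

Predictive value = labeled responders / all labeled cells tested.

Sensitivity = labeled responders / all responders.

Red neurons can be reliable in both ganglia even though most responders in one remain unlabeled. Darkness says little until sensitivity is known to be high.

Finally, where labeling is sparse, she repeats the assay in intact ganglia to exclude culture artifacts and tries a second reporter. Equally sparse labeling points to the driver. Making the driver homozygous might help, although that remedy is untested.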